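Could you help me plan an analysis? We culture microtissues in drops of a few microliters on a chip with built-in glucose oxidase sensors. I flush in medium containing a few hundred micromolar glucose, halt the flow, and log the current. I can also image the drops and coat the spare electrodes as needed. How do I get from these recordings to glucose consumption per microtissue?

Most people divide current by the flow calibration slope, but that presumes the hydrogen peroxide being sensed is still washed away. Once you halt flow, it can persist for hours, and current may even climb as glucose disappears.

Begin by finding out whether your chip suffers from this, since not all do. Coat spare electrodes with hydrogel lacking enzyme, include tissue-free drops, and use your intended volume, concentration, and duration. Keep direct calibration if those electrodes stay relatively quiet and the empty drops read true once evaporation is counted.

If the peroxide signal is large, describe glucose and peroxide amounts by dg/dt = −kg and dp/dt = kE·g − kP·p. Obtain kP by stopping flow on peroxide alone. Record tissues for hours, subtract background, multiply by fractional volume V/V0, and fit a·exp(−kP·t) + c·exp(−kt).

Consumption is (k − kE)·C0·V0·exp(−kt), with C0 the starting concentration. For thin coatings, kE is roughly the calibration slope divided by the product of Faraday's constant and V0. Recalibrate afterward, and verify this lightly tested model by assaying collected drops.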